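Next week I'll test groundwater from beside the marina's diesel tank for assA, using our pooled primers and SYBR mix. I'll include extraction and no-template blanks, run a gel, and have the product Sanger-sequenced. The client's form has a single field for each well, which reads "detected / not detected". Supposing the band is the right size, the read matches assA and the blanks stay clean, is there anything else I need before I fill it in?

This is the sort of assay where I'd be careful with a copy number. The dye counts every double-stranded product, and with broad assA primers on groundwater, a tidy band and a good read can hide a mixture. To defend an abundance, I'd clone the original product and see whether most clones were target.

But the form asks only whether the gene was detected. Other products in the tube wouldn't undo the assA sequence I had read, and clean blanks would address contamination from our handling. Whether the by-products were plentiful or negligible, my entry would be identical. Cloning couldn't change it.

So the routine checks are enough. For each positive well, I'll compare the band with the ladder, inspect the trace, make sure the database match really is annotated as assA, and check both blanks. I'll file the gel image and trace with the run record. Where all of those agree, I'll write "detected" and send the form.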